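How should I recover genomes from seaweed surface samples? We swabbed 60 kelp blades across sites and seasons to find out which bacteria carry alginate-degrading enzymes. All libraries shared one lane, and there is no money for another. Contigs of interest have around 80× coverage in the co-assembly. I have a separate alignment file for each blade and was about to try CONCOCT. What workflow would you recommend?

Your 80× amounts to about 1.3× per blade, and that should drive the choice of binner. CONCOCT adds pseudocounts, takes logs and looks for Gaussian clusters. With so few reads, noise and pseudocounts warp the profiles, especially for short contigs and rare bacteria. An enzyme gene could end up in the wrong genome.

Use a multinomial mixture, as implemented in MetaGen, which can benefit from having many lightly sequenced blades:

1. Retain contigs longer than about 1 kb. Build a matrix of raw counts x_ij for contig i and blade j. Do not merge the blades.
2. Model each row as multinomial given its total. Genome k has mixing weight π_k and blade proportions a_kj summing to one. Biases common to all blades cancel.
3. Obtain K starting groups by hierarchical clustering, with cosine distance, of the top 10–30% of contigs by read count. Derive initial weights and proportions from those groups.
4. Compute log π_k + Σ_j x_ij log a_kj for each contig and group. Subtract the contig's largest score, exponentiate and normalize to get memberships q_ik.
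5. Set π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing both. Repeat steps 4 and 5 to convergence, then place contigs in their most probable groups.
6. Try several values of K and keep the one minimizing BIC = −2 log L + K(P+1) log N, where L is the likelihood, P is 60 and N is the contig count.
7. Evaluate completeness and contamination with single-copy genes, and taxonomic consistency where references exist.

Species whose abundances move proportionally may merge, as may strains. The case for this approach also comes mainly from its developers' simulations, with uneven results elsewhere, and newer binners may suffer less. Simulate a kelp-like community at your depth and compare candidates by precision, recall and adjusted Rand index.

If a future survey requires CONCOCT, start with about ten contrasting blades at 8× for the same budget.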